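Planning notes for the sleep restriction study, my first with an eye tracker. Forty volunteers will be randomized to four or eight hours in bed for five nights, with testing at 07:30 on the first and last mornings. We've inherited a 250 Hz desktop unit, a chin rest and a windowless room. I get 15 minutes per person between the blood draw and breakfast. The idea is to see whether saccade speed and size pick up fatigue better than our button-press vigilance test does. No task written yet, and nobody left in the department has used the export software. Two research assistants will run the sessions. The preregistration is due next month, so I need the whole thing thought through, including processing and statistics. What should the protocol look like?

I'll use a prosaccade task, with amplitude-adjusted peak velocity as primary and gain as secondary.

1. I'll allow three minutes for setup and calibration (under 1° error), five for saccades and five for vigilance, counterbalancing order.
2. I'll present 120 horizontal steps of 5, 10 and 15°, after random 1 to 2 second fixations.
3. Lighting, caffeine restrictions, wake time and each volunteer's assistant stay fixed.
4. I'll detect saccades at 30°/s, excluding blinks and latencies outside 80 to 600 ms.
5. I'll regress final scores on group and baseline, then bootstrap the difference between saccade and vigilance effect sizes. That comparison is exploratory, since twenty per group only detects about d = 0.9.
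6. Drooping eyelids cause tracking gaps that can clip saccades, so I'll compare percent invalid samples between groups and report saccade effects with and without it as a continuous covariate.

Before preregistering, I'll have both assistants pilot everything through export, with vendor help.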